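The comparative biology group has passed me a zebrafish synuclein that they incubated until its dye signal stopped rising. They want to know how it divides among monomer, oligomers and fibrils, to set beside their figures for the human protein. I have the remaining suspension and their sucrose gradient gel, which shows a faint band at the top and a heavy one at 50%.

Scoring the heavy band as fibril is standard, but it could conceal dense oligomers. I'll first sediment fibrils in buffer alone (100,000g, 30 minutes), which should leave those oligomers behind. The fraction lost from solution is my fibril share. Next I'll run the supernatant through 10–50% sucrose (113,000g, 4 hours), splitting the soluble share proportionally between protein tracking fresh monomer and everything deeper, which is oligomer. The evidence rests largely on one γ-synuclein variant, so I'll check that preformed fish fibrils pellet and image both pellet and deepest fraction.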